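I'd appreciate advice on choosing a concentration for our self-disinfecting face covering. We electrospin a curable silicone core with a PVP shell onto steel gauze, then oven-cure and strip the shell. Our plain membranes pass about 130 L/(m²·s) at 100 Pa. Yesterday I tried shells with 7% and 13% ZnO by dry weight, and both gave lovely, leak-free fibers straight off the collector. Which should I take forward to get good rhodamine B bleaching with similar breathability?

I would advance neither. Either shell can leave you with fused, nearly airproof silicone once stripped. Those fibers look good because PVP is holding their shape.

Return to your plain membranes, spun and cured at 100 °C, allowing 24 hours for curing and three ethanol washes afterward. Then bathe them, still on the gauze, in 0.25 mg/mL ZnO in isopropanol, using 0.5 mL per milligram of membrane. Bind the particles with two hours of 365 nm exposure at 5 mW/cm². Rinse, dry and recheck breathability before starting any bleaching assays.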